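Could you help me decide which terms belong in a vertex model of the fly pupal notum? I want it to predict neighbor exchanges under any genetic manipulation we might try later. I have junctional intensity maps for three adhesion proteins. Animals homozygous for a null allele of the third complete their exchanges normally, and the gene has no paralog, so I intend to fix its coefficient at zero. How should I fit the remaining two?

Your data do not yet justify that zero. If an exchange depends on the difference in adhesion between competing junctions, deleting a protein everywhere may change little even when its coefficient is large. Having a clean null without paralogs does not exclude this. Here is what I would do before fitting.

Induce small, marked FLP/FRT clones of the same allele, and map the genotypes in and around each exchanging quartet. Most importantly, keep the configurations separate: mutant cells in the separating pair, the joining pair, or the surroundings, with one or both partners affected.

When wild-type exchanges have finished, label each quartet unchanged, stuck at a four-way vertex, completed, or missorted. Calculate defective quartets over scored quartets for each configuration, alongside wild-type quartets from the same notum and your homozygotes.

If failures concentrate in mixed configurations, retain the third term, let it depend on both cells at each junction, and fit all configurations together. This captures sensitivity to imposed differences without proving that natural ones drive exchange. If every well-sampled configuration behaves normally, zero becomes defensible.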